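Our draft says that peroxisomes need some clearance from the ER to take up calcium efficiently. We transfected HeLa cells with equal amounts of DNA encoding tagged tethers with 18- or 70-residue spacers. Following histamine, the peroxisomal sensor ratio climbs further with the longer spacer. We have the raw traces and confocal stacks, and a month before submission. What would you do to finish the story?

As written, the draft could credit clearance for an effect of location. Your shorter construct may reach peroxisomes poorly, while the longer may gather them beside the nucleus. Equal DNA controls neither possibility.

Start with the stacks. Quantify the share of tag on peroxisomes and how far they lie from the nucleus, then compare cells with similar peroxisomal tag intensity and position. Without overlap, you cannot separate these explanations. Also replot resting and peak ratios, since a bigger climb can reflect a lower start.

Spend the month on rescue, because endogenous contacts can disguise what each tether contributes. Set up six groups: both tethers and a non-bridging control, each with control or ACBD5 siRNA. Transfect siRNA three days ahead and plasmids one day ahead. Verify protein loss and increased resting peroxisome mobility. Record peroxisomal and cytosolic responses to 100 µM histamine in calcium-free buffer. Fit rise against construct, knockdown and their interaction, replicating by transfection.

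These matching precautions are untested, and no optimal gap is established. Write "construct effect" unless electron microscopy confirms different gaps while contact extent, targeting, position and cytosolic signals agree.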